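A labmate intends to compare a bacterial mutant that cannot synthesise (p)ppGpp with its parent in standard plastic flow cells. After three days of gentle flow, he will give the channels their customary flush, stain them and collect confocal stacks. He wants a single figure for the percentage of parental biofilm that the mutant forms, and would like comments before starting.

Most people would threshold those stacks and count every object as biofilm. However, in this setup such mutants of at least some strains leave only residual aggregates, often containing filaments or dead cells. Whether that residue is loose material or delicate biofilm is unresolved, so his percentage could mislead in either direction. Faster flushing is practicable, but has not been shown to give a truer figure.

He should confirm planktonic growth and rescue by complementation, then move the staining ahead of the flush. SYTO 9 and propidium iodide (1:5) will show dead cells, which may still be attached.

The main change is to take a short time-lapse and z-stack of marked fields in both strains at the growth flow. He should then flush both identically, well above that flow while preserving the parent's structures, record the ml/h and duration, and reimage. Drifting cells are unattached, lost stationary clumps are easily dislodged, and only retained residue justifies "partial defect".

We recommend one percentage if the mutant-to-parent ratio scarcely changes, and both percentages if it falls.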